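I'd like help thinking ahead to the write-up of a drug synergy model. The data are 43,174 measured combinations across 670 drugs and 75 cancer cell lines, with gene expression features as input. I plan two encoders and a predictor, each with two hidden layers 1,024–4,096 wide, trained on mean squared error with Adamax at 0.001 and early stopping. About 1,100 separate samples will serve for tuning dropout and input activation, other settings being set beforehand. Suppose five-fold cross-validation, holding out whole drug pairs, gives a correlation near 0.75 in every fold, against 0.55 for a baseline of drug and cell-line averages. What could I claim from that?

I first want to pin down what the split tests. Holding out whole drug pairs stops the model from seeing a pair in one cell line and being scored on it in another, provided that A with B and B with A count as the same pair. The individual drugs and cell lines will mostly still appear in training. Could the model just be remembering which of those tend to score highly? The baseline of averages measures that, and reaches 0.55. Squaring the correlations gives roughly 30% of the variance against 56%, so there is a substantial gain beyond those average effects.

Next I wonder about the settings left untuned. Might a different width, depth, batch size or optimiser change the story? It would have to cost about 0.2 in correlation to erase the advantage. For wide, shallow networks with a conventional Adamax learning rate and early stopping, I would expect reasonable alternatives to move it by a few hundredths, as a rough estimate. More importantly, fixing settings beforehand cannot inflate the score through selection, and the tuning uses separate samples. A better configuration might exist, but this one would still have achieved 0.75. Agreement across all five folds also makes a lucky split or training run unlikely, assuming that early stopping uses data outside the test fold.

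I would therefore claim that the model predicts measured synergy for unseen drug pairs, among the drugs and cell lines represented in this dataset, with a correlation of about 0.75, consistently beating a baseline of drug and cell-line averages at 0.55. I would report the fixed settings and the mean squared error alongside it. Claims about entirely new drugs or cell lines would need those held out, and crediting the architecture or the expression features specifically would need ablations, but the stated result stands without them.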